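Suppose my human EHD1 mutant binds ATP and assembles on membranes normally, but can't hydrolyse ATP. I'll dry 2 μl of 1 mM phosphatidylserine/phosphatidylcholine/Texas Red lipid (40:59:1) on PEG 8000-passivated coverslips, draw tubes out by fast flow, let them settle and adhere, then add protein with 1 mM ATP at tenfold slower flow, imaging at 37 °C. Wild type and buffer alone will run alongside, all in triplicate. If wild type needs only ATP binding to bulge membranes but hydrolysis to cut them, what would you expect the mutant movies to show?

I start from what the mutant retains: it binds ATP and assembles, and 40% phosphatidylserine gives it a suitable surface. On your premise, it should build scaffolds that bulge the tube, then stall before cutting.

I wonder whether adhesion to the coverslip could deform or snap tubes by itself. Pinning and flow do impose tension, which can affect how readily a thinned tube breaks. To mislead me, though, they would have to produce frequent bulges or breaks regardless of hydrolysis. That seems unlikely for tubes on PEG that have already survived tenfold faster flow. Buffer alone will reveal background breakage, including any from illumination, and wild type faces the same attachments.

So I expect the mutant movies to show initially uniform tubes developing brighter Texas Red patches, since a wider tube holds more membrane per unit length. These bulges should persist, giving a beaded appearance, possibly with somewhat dimmer stretches between them. The tubes should stay continuous, with breaks at or near the buffer rate. Wild type should bulge them too, but then thin and cut the intervening membrane, with the ends retracting as far as their attachments allow, while buffer-only tubes stay smooth.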